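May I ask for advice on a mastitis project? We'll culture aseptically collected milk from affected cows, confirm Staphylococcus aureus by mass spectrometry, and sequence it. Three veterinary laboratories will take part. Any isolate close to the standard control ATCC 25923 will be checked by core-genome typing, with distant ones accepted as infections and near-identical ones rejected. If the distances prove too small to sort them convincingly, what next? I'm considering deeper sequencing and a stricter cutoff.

Most people would first ask about confusion with other staphylococci, but your species confirmation covers that. My concern is that you're using genetic distance as a measure of time spent away from the laboratory. For a strain in worldwide use, this can fail. Stocks drift apart in separate freezers, while descendants outside, if they left recently, may have hardly changed. Measuring more precisely can't separate groups that overlap.

With Salmonella Typhimurium ATCC 14028, stocks commonly differ by a few SNPs while many field isolates match a stock exactly, possibly because the strain keeps escaping. Don't assume that 25923 does likewise, since even other Salmonella laboratory strains give weak or ambiguous evidence. If it does, though, your cutoff would reject infected cows and understate disease in their herds.

A near-identical core genome isn't enough to assign an isolate to the laboratory, so spend the money on different evidence. First, look for the lineage in collections from independent laboratories that don't use it, confirming sources and dates with the submitters. That would support circulation. Next, get your three laboratories' records of control use, looking for simultaneous manual handling. Compare whole assemblies with their stocks for engineered markers and gained plasmids or prophages, remembering that absence decides nothing. Finally, resample the same quarter and have the milk cultured somewhere without 25923. Until then, count the cow as a provisional case.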